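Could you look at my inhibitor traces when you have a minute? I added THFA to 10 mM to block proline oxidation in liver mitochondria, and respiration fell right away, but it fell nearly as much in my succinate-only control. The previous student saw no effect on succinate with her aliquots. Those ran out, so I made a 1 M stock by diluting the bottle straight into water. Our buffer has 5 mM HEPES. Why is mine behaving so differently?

From your description, your stock is almost certainly acidifying the chamber. THFA is a carboxylic acid, and 10 mM of the free acid will overwhelm 5 mM HEPES, slowing respiration immediately on either substrate. The previous student's aliquots were probably neutralized.

To confirm it, add 20 µl of your stock to 2 ml of respiration buffer and measure the pH. I'd expect a drop of well over a unit. Then remake the stock:

- For 10 ml at 1 M, add 1.16 g of THFA to about 4 ml of water on ice.
- Stir in 5 M KOH slowly. It will take about 2 ml, but go dropwise with more dilute KOH near the end, because the pH jumps sharply.
- Adjust to your assay pH at room temperature, make up to 10 ml, and freeze in aliquots at −20 °C.
- Check that a 1:100 dilution leaves your buffer's pH essentially unchanged.

Repeat both substrates, using 10 mM KCl as the vehicle control to match the added potassium. Proline respiration should now fall while succinate holds steady. The inhibition may look smaller without the acid's contribution, and if it's weak, lower proline to 1 to 2 mM, since THFA is competitive.

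If succinate still falls at the correct pH, compare your bottle with her records for supplier, lot and enantiomer. Then titrate from 1 to 10 mM and use the highest dose that spares succinate, or try a fresh bottle. Either way, repeat the runs made with the acidic stock, because they can't separate PRODH inhibition from the pH effect.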